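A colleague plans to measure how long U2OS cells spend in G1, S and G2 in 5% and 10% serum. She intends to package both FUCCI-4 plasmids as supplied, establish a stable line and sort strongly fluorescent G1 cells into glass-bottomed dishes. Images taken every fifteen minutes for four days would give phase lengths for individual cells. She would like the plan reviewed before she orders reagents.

Most people would likewise keep the plasmids intact and collect the brightest cells, but both choices put the timing at risk.

The histone marker H1-Maroon1 may slow lentivirally transduced U2OS cells, although viral dose or selection could be the real cause. Since the Cdt1, SLBP and Geminin reporters already separate G1, S, G2 and M, she should remove it before making virus. She can cut the mTurquoise2-SLBP plasmid with EcoRI, gel-purify the backbone, religate it and sequence the junction. She should then count the selected line alongside its parent for three to four days, revisiting dose, selection and the remaining reporters if it lags.

Her gate also needs changing. Cells with the strongest signals for both Cdt1 and SLBP have low Ki67 and high p21, which mark quiescence or senescence. They cycle much later than G1 cells, and some remain arrested for days, inflating her G1 estimates.

She should proceed with the three-reporter line, sorting at least 48 hours after splitting and collecting only cells with low Geminin, low Cdt1 and moderate SLBP.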